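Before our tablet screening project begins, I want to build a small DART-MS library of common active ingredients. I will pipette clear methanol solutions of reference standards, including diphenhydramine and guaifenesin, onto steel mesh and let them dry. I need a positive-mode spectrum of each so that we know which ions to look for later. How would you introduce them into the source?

Most people would put the mesh straight into the gas, and that is right here. Contamination becomes a concern with samples such as bare tablets, dried leaves and powders, which can shed into the inlet and should be enclosed in a folded filter-paper cone. Your standards are clear solutions dried on mesh, so they have no fragments to release and need no cone. Record a solvent blank, centre each dried spot in the gas stream, and collect your library from the uncovered mesh at your normal settings.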